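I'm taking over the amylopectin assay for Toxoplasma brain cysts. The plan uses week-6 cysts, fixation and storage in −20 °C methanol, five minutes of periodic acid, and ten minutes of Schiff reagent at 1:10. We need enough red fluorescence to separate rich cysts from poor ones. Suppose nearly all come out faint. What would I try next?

I'd be tempted to adjust the stain, but there is an earlier step whose value is simply assumed. Precautions inherited from work on a similar substance tend to escape troubleshooting, because they look like protection even when they cost signal.

Ours is the methanol. It makes sense for soluble glycogen, whereas amylopectin granules are water-insoluble anyway. In these cysts, methanol fixation and storage are known to lower the fluorescence, though not why. Trends remain, but I could mistake well-stocked cysts for poor ones. Early cysts can be faint naturally, which is a less likely explanation at week 6.

So I'd take a fresh preparation, fix for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and store it in PBS at 4 °C. I'd run a few methanol slides alongside, with staining and exposure unchanged. The paraformaldehyde slides should be brighter, and if so, that becomes our routine for every batch.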